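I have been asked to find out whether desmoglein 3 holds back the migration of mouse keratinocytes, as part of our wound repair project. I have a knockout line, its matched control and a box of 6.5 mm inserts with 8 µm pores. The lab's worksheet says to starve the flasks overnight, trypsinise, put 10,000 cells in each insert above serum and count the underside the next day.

What will my controls actually have when the clock starts? Trypsin will have separated them, and at that density few will find a neighbour. They could cross as freely as the knockouts, and I would wrongly call the protein irrelevant. I need them joined up before they meet serum.

I'll therefore move the starvation onto the membrane. I'll wash the cells and seed 40,000 per insert in 150 µL, with 600 µL below, both free of serum, insulin and IGF1. I must check our keratinocyte supplement for insulin and make sure there is enough calcium for cadherins to bind. After 12 hours, I'll gently transfer the inserts to 10% serum, leaving the top serum-free. I'll fix a spare then to count early crossers, fix the rest about 18 hours later, and divide knockout by control within each run.

I can't assume this works for desmosomes, since the support comes from a different protein in melanoma. First I'll pilot density and timing, looking for healthy controls with desmoglein 3 along shared borders. Without that, equal counts tell me little.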